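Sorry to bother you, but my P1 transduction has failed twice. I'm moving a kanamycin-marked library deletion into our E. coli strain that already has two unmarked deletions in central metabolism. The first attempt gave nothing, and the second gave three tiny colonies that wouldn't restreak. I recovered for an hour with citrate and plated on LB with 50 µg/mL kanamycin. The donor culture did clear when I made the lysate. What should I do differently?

My best bet is that the triple mutant is very sick or inviable on LB, though a weak lysate needs excluding, since clearing doesn't guarantee a good titre. The tiny colonies were probably background.

Use the same lysate on your double mutant and its wild-type parent side by side, and move an unrelated, harmless kanamycin marker into the double mutant with a proven lysate. Include cells-only and lysate-only plates.

If your lysate fails in the parent, check the donor by PCR and remake it with 5 mM calcium chloride. If neither marker enters the double mutant, try a tenfold range of phage amounts, with calcium during the 20 to 30 minute adsorption. If only your desired combination fails, suspect the genetics.

In that same run, recover for two to three hours, plate on 25 µg/mL kanamycin with 5 mM citrate, and wait three days. Also plate on medium that bypasses the blocks, such as glycerol plus succinate for lower glycolysis mutants. Check survivors by PCR at all three loci, because P1 can restore a nearby deletion to wild type.

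If it still won't go, supply one gene from an inducible plasmid, transduce, then withdraw the inducer to test for synthetic lethality.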